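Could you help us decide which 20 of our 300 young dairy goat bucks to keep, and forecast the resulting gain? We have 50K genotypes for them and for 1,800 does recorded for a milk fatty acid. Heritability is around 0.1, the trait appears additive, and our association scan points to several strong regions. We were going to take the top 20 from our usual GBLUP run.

Each doe's record is a sum of allele effects plus a large environmental deviation. A locus with frequency p and effect a contributes variance 2p(1−p)a². Because effects and frequencies vary, a handful out of 50 loci can supply much of the total. GBLUP assigns equal prior variance to all markers, whereas a random forest can focus on that handful. With about 50 QTL, the forest can therefore rank bucks better even under pure additivity, and your small reference and low heritability favour this. Settle the model before choosing animals.

1. Estimate how much genetic variance your top regions explain, remembering that discovery estimates run high. This is the key step, since adding QTL erodes forest accuracy but barely touches GBLUP.
2. Simulate nested sets of 50, 100 and 5,000 QTL on your genotypes. Cross these with nested references of 1,000 and 1,800 does and heritabilities spanning your uncertainty.
3. Tune the forest's leaf size and markers tried per split on a separate replicate.
4. Fit both models to the same 20 replicates and predict the buck generation. Add Bayesian variable selection, which also exploits sparsity.
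5. Correlate predictions with true breeding values. Report each scenario's paired differences from GBLUP with standard errors.
6. Regress true on predicted values. Expect a slope near one for GBLUP and above one for the forest, whose compressed predictions would understate gain.
7. Fit the winner from the plausible scenarios to your real records and keep the top 20, subject to your inbreeding limits.
8. Estimate their superiority as accuracy × selection intensity × genetic standard deviation. The bucks pass half of it to their offspring.

Expect any improvement to be modest, and use GBLUP if the trait looks polygenic. The 50-QTL guide comes from one simulation design, which is why you should check it on your own markers.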